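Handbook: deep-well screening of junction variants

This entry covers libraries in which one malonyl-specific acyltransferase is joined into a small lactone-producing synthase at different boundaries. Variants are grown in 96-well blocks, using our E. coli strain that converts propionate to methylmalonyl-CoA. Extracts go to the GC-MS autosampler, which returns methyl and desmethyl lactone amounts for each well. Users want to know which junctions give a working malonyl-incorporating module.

1. Do not discard variants on propionate-only readings. Malonyl-CoA is scarce in these cells, so even good junctions can give mostly methyl lactone.

2. Move the library into a host carrying Rhizobium trifolii matC and matB under lacUV5. They import and activate malonate, which can shift product ratios over a hundredfold.

3. Grow in rich defined medium to OD600 0.6, cool to 18 °C, and add 0.1 mM IPTG, 20 mM propionate and 20 mM neutralized sodium malonate. Incubate for six days. Propionate stays because the unmodified modules depend on it.

4. Include wells lacking matBC, malonate or both, to show that any gain requires the pair.

5. Titrate malonate on a few variants at constant propionate. High doses slow growth, and the best dose in blocks needs checking.

6. Rank supplemented wells by desmethyl titre and molar ratio, recording methyl titre too. A ratio can improve merely because methyl product falls.

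7. If the whole block is unresponsive, check flaviolin at 520 nm in parallel RppA wells to confirm that malonyl-CoA rose before blaming the junctions.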